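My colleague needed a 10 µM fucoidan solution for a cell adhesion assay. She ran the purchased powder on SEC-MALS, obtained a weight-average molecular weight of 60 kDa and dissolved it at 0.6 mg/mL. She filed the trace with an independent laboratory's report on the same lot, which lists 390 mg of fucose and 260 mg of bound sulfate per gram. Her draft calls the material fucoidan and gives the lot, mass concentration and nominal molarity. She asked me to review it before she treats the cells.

A light-scattering molecular weight does not identify a substance, and even a powder containing no fucoidan can give a plausible one. That matters when the label is the only other evidence of what was bought. Here, an independent laboratory has already found abundant fucose and sulfate in this very lot, so there is nothing to repeat. Her calculation is also right, since 0.6 g/L divided by 60,000 g/mol is 10 µM, properly called nominal because chain lengths vary. She can keep the description and treat the cells.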